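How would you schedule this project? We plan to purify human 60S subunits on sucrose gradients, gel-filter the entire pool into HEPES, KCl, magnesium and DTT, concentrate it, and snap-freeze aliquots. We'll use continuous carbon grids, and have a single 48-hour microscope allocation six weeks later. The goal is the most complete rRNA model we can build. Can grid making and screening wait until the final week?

Your timetable depends on an early step that commits all the material to life without one of its original solutes. Components removed to improve a readout sometimes turn out to have been protecting the sample. If the first inspection comes late, you discover that with neither spare material nor time.

The column will remove sucrose, and free 60S subunits can aggregate and denature without it, even on carbon. Surface damage during concentration or freezing may be responsible. Adding sucrose back in the final week might therefore be too late. A trace isn't sufficient either, since it can yield a 2 Å core while leaving the outer rRNA you want unbuildable.

Drop the gel filtration and store a stock that still contains sucrose. On purification day, dilute sixfold to 12% sucrose and 90–100 mM KCl, concentrate to about 2 µM, and snap-freeze. The following week, dilute an aliquot tenfold to 1.2% sucrose and plunge straight away. Screen neighbouring concentrations too, holding the subunits at 200 nM, because the optimum is uncertain. By week three, aim for a screening map near 6 Å and examine its periphery separately. That leaves time to repeat with more sucrose before accepting any missing rRNA as flexible.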